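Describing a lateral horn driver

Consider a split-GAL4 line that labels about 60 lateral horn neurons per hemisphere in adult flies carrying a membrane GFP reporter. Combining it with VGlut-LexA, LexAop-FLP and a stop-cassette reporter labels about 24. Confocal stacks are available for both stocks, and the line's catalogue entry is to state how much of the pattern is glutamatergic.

A flip-out intersection can label cells outside the counted parent pattern, which was visualised with a different genotype and reporter. The 24 therefore need not lie among the 60, and neither "40% glutamatergic" nor "36 remaining" follows. The discrepancy can be large, although its frequency is poorly known.

Detect VGlut RNA by in situ hybridisation in the parent GFP flies. For each animal, divide the double-positive cells by all GFP-positive cells. Pending that measurement, the entry should list each count with its genotype, spread and sample size.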